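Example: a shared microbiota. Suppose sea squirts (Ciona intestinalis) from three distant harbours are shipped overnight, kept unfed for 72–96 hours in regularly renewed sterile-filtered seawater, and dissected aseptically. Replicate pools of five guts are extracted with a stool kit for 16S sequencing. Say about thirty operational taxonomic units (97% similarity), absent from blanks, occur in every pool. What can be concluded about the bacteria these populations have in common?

The obvious reading is that these distant populations share a core of about thirty bacterial groups. Their presence in every pool and absence from the blanks argue against chance finds or reagent contamination.

Could three or four days without food have manufactured that overlap? Starvation clears food and many transient bacteria, and it can favour those that live on mucus, so relative abundances may well shift. To create shared membership, though, handling would have to supply the same organisms to all three sets of animals, and sterile-filtered water and aseptic dissection leave little route for that. A group that multiplied during the fast still had to arrive with the animals. Emptying the gut also helps to separate persistent bacteria from the last meal.

The reading therefore holds. All three populations carry about thirty of the same bacterial groups, which persist after the gut has cleared and are good candidates for residents. They are shared at the level of pooled animals and 97% similarity, which need not mean identical strains in every individual.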